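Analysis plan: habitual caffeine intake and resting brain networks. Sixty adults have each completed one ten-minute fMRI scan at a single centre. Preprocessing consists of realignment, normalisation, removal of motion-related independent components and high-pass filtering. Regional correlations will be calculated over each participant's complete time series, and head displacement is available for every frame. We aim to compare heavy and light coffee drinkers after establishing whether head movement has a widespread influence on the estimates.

Quality control will use mean framewise displacement. Additional tests of scrubbed-frame count and proportion retained are needed when frames are discarded, because connectivity can then depend on losses that the remaining frames' average conceals. Our correlations use complete, equally long series, so those tests do not apply. We will correlate every connection with mean displacement across participants, generate a null distribution by permutation, and require the conventional density overlap of more than 95%. Any shortfall will prompt a review of denoising and individual scans before the caffeine comparison.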